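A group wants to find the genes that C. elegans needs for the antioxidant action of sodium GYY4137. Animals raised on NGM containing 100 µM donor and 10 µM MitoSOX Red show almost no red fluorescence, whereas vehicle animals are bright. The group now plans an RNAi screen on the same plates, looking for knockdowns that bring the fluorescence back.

**Is this phenotype ready for screening?**

No. GYY4137 can quench MitoSOX in the agar, so the screen could be chasing lost probe.

**What should come first?**

Evidence for quenching is thin, so compare dye plus donor against dye plus vehicle without worms, on plates and in superoxide-generating buffer. Subtract matching dye-free blanks. Reproducibly weaker signal indicates interference.

**How should the assay change?**

Treat without dye, wash three times in M9, and stain on donor-free plates. Pilot this, and screen only if a decrease persists and an independent redox sensor agrees.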